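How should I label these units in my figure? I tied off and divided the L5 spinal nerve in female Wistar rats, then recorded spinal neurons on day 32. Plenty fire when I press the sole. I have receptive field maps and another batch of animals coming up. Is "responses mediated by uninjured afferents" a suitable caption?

Not yet, because L5 may be supplying the sole again. It can regrow past the suture as a translucent bridge that is easily overlooked. Expect sciatic connection by two weeks and arrival at the foot around weeks three to four. Caption your existing units as receiving spared input, regenerated input or both. In the next batch, free the stump and sever it, with every new strand, at the old lesion. Record before and after, since this can also change spinal excitability. Finish by verifying that sciatic shocks evoke nothing in the L5 root. Whatever persists earns your caption.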